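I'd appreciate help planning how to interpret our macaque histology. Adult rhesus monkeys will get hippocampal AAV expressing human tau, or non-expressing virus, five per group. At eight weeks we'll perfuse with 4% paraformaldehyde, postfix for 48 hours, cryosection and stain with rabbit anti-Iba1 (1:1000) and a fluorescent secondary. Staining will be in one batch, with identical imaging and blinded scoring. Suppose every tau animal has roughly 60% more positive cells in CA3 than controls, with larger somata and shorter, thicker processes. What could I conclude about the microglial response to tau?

I'll start with what else could leave microglia looking like this at eight weeks. Needle injury and capsid exposure provoke a response that peaks over roughly days to two weeks, then largely recedes towards the track. AAV expression builds over roughly two to four weeks and persists, giving tau a month or more to act. Assuming matched capsid and dose, any residual injection response is also present in the controls, so it can't readily explain the difference.

Next I wonder whether bigger, brighter cells simply get counted more often. Profile counts scale roughly with section thickness plus cell diameter. If somata grow from about 8 to 11 µm in 40 µm sections, I get 51/48, or around 6% inflation. Even 10 µm sections give only about 17%. Shrinkage could concentrate cells too, but CA3 would have to lose nearly 40% of its volume to yield a 60% rise in density, which would be conspicuous. Resting microglia already stain well for Iba1, and 48 hours of postfixation is routine, so I don't expect a large hidden population in the controls. These effects might trim the estimate, but they wouldn't erase it or create thickened, shortened processes.

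Finally, the control makes no protein, so could this be a response to any foreign product? Human and macaque tau are nearly identical, making strong foreign-antigen recognition unlikely. Some contribution from overexpression remains possible, but that mainly limits claims about mechanism.

I would conclude that hippocampal human tau expression produces microgliosis in CA3 at eight weeks, with roughly 60% more Iba1-positive cells and a reactive morphology relative to vector controls. Both findings occurring in every tau animal would be convincing. I would leave open whether the extra cells arose through proliferation, migration or some macrophage recruitment, and whether they respond to tau directly or to the neurons it injures.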